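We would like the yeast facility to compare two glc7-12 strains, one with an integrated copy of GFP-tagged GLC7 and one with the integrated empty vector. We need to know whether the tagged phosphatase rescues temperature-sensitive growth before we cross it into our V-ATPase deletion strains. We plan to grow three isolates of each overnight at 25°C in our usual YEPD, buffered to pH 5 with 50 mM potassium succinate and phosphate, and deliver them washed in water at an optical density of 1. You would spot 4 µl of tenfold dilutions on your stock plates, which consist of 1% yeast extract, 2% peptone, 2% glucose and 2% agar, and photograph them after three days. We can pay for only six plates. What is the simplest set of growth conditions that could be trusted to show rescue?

What would count as rescue? I need the tagged strain to grow where the empty-vector strain fails, with both growing at a permissive temperature. That suggests 25°C and 37°C.

Does it matter that the cultures are buffered to pH 5 and the stock plates are not? V-ATPase deletion strains prefer acidic medium, but these strains do not yet carry those deletions. Both are also washed in water, so little buffer reaches the plate, and both undergo the same change of medium.

Could the plates hide the defect? Osmotic support can suppress some glc7 temperature sensitivity, but this recipe has no added sorbitol or salt. Copying the buffered medium would add potassium salts without helping to answer the question.

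Could the control mislead me? Both strains carry the same allele and an integrated vector, so the tagged gene is the only intended difference. Three isolates guard against a stray suppressor or unusual integrant. Unequal loading or viability would show at 25°C, and an incubator running too cool would reveal itself through growth of the empty-vector strain on the same plate.

Do I need intermediate temperatures or an untagged GLC7 strain? Those would help measure how complete the rescue is, but you are asking whether it occurs.

What would I run? I would use the stock plates, three at 25°C and three at 37°C, with each pair carrying dilutions of one tagged and one empty-vector isolate side by side, photographed at three days. If the fusion is functional, I expect similar growth at 25°C and growth several dilutions further for the tagged strain at 37°C. I am confident that this ordinary design is sufficient.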